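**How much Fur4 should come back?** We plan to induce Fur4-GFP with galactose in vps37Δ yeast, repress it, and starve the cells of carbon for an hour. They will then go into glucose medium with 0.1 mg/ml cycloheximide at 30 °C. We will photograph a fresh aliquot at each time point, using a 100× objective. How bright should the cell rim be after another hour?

**Best answer:** Photobleaching is the usual concern, but fresh aliquots take care of that.

I would look instead at the inhibitor present during recovery. Stopping something as central as translation affects the whole cell, so it can change where old protein goes as well as preventing new protein from appearing.

Your old protein has to travel from endosomes to the surface, and for Fur4 in vps37Δ, this dose is known to make that return undetectable. Nobody knows why. Expect a dark rim and internal fluorescence, which would make a strain that recycles efficiently look unable to recycle.

Since cycloheximide blocks Fur4 recycling, let the promoter limit synthesis. Induce for about 90 minutes, chase in glucose for 20, and starve until the rim disappears. Then give half the culture glucose alone and half glucose plus drug. Image and measure radiolabeled uracil uptake at 3, 10, 30 and 60 minutes. Only the drug-free half should regain its rim and its uptake, so take your recycling measurement from that half.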